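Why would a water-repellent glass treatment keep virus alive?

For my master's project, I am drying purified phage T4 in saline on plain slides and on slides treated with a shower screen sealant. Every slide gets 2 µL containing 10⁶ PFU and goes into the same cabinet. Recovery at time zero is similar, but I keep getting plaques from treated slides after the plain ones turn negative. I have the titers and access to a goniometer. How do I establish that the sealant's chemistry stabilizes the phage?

**Accepted answer**

You first need to compare the slides at equal PFU per wetted area. Sealant makes the drop bead, concentrating your million PFU into a smaller spot, and denser spots stay infectious longer even on plain glass. A tenfold density difference can shift survival roughly fivefold. Your present design is fine for asking what happens to a splash, but it cannot isolate chemistry.

1. Measure the contact angle θ of your saline on both cleaned surfaces. Calculate r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)] and area = πr². With V in microliters, r is in millimeters.
2. Divide the dose by that area, ignoring the dry remainder of the slide. Angles of 20° and 100°, for instance, give about 12 and 2.5 mm², or 8 × 10⁴ and 4 × 10⁵ PFU/mm².
3. Repeat the experiment at a single density several logs above detection. Try to cover identical marked patches with the same dose and volume. If the liquid retreats or spills over, instead make each concentration equal to target density × footprint / drop volume. With those example angles, you would dilute the treated slides' inoculum 4.8-fold. Disclose the resulting doses and drying times, which will be unequal.
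4. Give both surfaces an additional set at a tenth of that density.
5. Under constant temperature and humidity, collect slides from deposition until they go negative. Regress log titer on log time, permitting curvature and excluding time zero. Survival time is where the fit meets a detection limit common to both surfaces, and it needs a confidence interval.
6. Plot log survival time against log density. One curve through both surfaces suggests that crowding explains your observation. A higher curve for the sealant suggests an additional effect. As a control on plain glass, half the dose on half the area should last about as long as the full deposit.

Word any remaining difference cautiously, because the roles of density and drying speed have not been fully disentangled.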